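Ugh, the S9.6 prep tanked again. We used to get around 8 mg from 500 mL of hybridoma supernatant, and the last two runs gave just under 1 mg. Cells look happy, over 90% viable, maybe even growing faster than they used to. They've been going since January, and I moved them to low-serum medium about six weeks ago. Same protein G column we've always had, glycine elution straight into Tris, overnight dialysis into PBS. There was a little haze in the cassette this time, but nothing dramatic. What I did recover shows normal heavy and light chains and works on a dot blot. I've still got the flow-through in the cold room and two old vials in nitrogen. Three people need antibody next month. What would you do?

I'd thaw one old vial now. Faster growth and falling yield after months in culture suggest that nonproducers have taken over. Recover it in the original medium, freeze several vials early, and expand to 1 to 2 L, allowing three to four weeks.

Meanwhile, compare unpurified supernatant and flow-through by mouse-specific IgG ELISA, or as dilution series on your hybrid dot blot.

- If both are weak, production has dropped. Low serum is the other suspect, so return some current cells to the old medium for a week or two. If the titer recovers, stay with that medium.
- If both are strong, the column is probably worn out. Run the saved flow-through over fresh protein G at neutral pH, or protein A, since S9.6 is IgG2a.
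- If only the supernatant is strong, check elution and dialysis. Use fresh pH 2.7 glycine, confirm that fractions are neutralized, and measure A280 before dialysis and after spinning out the haze. Slight haze is unlikely to hide 7 mg.

If the thawed cells also produce poorly, subclone by limiting dilution and screen for strong secretors. Your old 8 mg may have included bovine IgG from the serum, so judge recovery by mouse IgG.

The antibody you have is usable, and 300 µg each may get everyone started. Ask what they need now, so there's time to buy some to cover any gap.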